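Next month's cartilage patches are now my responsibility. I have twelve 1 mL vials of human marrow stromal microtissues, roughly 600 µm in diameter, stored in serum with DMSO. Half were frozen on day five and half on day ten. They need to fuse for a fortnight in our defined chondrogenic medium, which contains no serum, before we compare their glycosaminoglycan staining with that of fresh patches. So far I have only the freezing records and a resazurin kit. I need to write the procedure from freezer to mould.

I should wash out the DMSO in high serum first, and only then bring the serum down in stages. With everything warmed and the vials thawed at 37 °C, each millilitre goes into 10 mL of medium with 90% serum and no DMSO. The microtissues then spend five minutes in 50% serum and five in 10% serum. Finally, I wash them in the defined medium and resuspend them in it for moulding.

Tipping them directly into defined medium would be quicker, but it strips away protein and cryoprotectant together, which can kill the outer cells. The suspected cause is oncotic shock, a sudden loss of the osmotic pressure that proteins supply. A cell suspension can shed its casualties, whereas mine would apparently remain embedded just where neighbouring microtissues have to knit. The patch would show separate beads with weakly stained borders and contain less glycosaminoglycan. I cannot count on a fortnight of culture to repair that.

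A viability count could miss it. If cells are evenly spread, the surviving fraction beneath a dead layer is (1 − t/R)³, where t is its depth and R the radius. A 10 µm layer on my 300 µm radius still leaves about 90%. Resazurin alone will not settle matters either, since its signal can drop after thawing even when cells survive.

I will use the day-five vials, which should fuse better, and culture at 2% oxygen, as 20% produces pale junctions of its own.

The evidence is preliminary and the explanation unconfirmed, so a small run comes first. It needs gradually washed, directly diluted and unfrozen groups sharing donor, age and oxygen level. I will map death by confocal live/dead staining against an ethanol-killed sample, then examine interfaces and Alcian blue-positive area fraction after fourteen days. Even well-washed stromal patches may remain slightly paler than fresh ones.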